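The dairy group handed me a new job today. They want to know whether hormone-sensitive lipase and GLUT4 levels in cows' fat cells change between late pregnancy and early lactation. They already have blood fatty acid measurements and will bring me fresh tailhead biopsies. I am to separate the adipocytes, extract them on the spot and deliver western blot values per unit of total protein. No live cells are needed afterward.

I should isolate these cells with no added bovine serum albumin (BSA), even in the digest. Adding it for protection and rinsing later is tempting, but three further rinses can still leave plenty beside the meager protein of a fat cell. BCA and the membrane stain would include it, pulling both targets down. GLUT4, near 54 kDa, has the further risk of confusion with antibody stuck to albumin at 60–65 kDa.

My digest will be 0.05% collagenase I in 127 mM NaCl, 5.07 mM KCl, 12.3 mM sodium phosphate, 1.27 mM MgSO₄, 1.36 mM CaCl₂, 5 mM glucose and 50 µg/mL gentamicin, adjusted to pH 7.4. The mince gets 45–60 minutes on a 37°C shaker before passing through 250 µm nylon mesh. I will rinse what floats three times with DPBS supplemented with the same glucose and gentamicin concentrations.

For extraction, I need half a cell volume of 1% SDS with protease inhibitors. After 10 minutes at 14,000 × g, I will draw the aqueous phase from beneath the fat. Lanes get roughly 10 µg, and I will capture total protein as soon as transfer ends.

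I cannot assume cow cells will tolerate this, as the evidence on yield is slim. The first biopsy will go half into BSA and half into plain digest so I can compare recovery, staining around 60 kDa and anti-BSA signal. That antibody will also recognize the cow's own albumin, so the plain half gives my baseline. Any target band that shadows albumin is suspect.

Tight replicates will not rule out saturation. I need a 2.5–20 µg series in which (lane signal/summed signal) ÷ (lane load/summed load) stays near 1.

Should BSA prove essential, my fallback is thorough washing and actin, once validated across calving. That would still leave false bands to watch for.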